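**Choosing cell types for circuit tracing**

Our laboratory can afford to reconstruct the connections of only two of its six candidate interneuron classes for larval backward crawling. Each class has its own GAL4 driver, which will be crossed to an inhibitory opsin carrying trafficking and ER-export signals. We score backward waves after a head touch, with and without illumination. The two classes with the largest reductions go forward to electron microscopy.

Establish normal unlit behavior for every cross before ranking any class. A strong driver may express enough opsin to impair crawling already, leaving little for light to remove and pushing an important class down the ranking.

1. Begin with 5xUAS for Aion, because it can silence adequately where 20xUAS disturbs the baseline. For KCR1, use validated 20xUAS stocks, because 5xUAS is untested.
2. Score unlit, retinal-fed larvae beside driver-only and effector-only controls. Repeat this for all six drivers, since impairment is not universal and the Aion guidance comes from a single neuron type.
3. Where scores differ, remove light leaks and retest, first resetting Aion with 595 nm light. Accidental activation can mimic excessive expression.
4. If the deficit survives, lower expression and repeat the cross. Keep the landing site fixed so that position effects do not confuse the comparison.
5. Confirm inhibition and recovery, and benchmark against GtACR1 or Kir2.1 with each driver. Incomplete silencing also lowers a class's rank.
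6. Rank the classes using the lowest tested expression that passes these checks. Mark failing crosses as unresolved, because their small reductions do not show that the cells are unimportant.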